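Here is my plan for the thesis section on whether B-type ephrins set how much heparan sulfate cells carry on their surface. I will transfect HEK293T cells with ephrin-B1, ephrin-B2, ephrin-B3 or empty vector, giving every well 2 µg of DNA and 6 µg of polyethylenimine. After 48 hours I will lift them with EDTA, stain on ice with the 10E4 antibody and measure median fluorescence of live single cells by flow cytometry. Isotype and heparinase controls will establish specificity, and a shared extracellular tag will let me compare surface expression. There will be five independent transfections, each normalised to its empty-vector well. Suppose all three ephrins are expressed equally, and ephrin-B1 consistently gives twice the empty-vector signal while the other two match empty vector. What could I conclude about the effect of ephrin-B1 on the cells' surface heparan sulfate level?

A consistent doubling across five transfections is unlikely to be noise. EDTA avoids stripping proteoglycans with trypsin, gating excludes dead cells and doublets, and your controls tie the signal to heparan sulfate. Equal expression of the other two ephrins also argues against a general effect of overproducing a membrane protein. Since 10E4 binding depends on sulfation and accessibility as well as chain abundance, the measured quantity is strictly its epitope, but I would trust that ephrin-B1 makes a specific difference to it.

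Does the empty-vector well show what these cells normally carry? It has received 6 µg of polyethylenimine, a polycation whose DNA complexes bind heparan sulfate proteoglycans and are taken into cells with them. Your delivery reagent therefore acts directly on the molecule you are measuring. It could remove some from the surface or obstruct antibody binding, and nothing in the plan shows that the signal has recovered by 48 hours.

Giving every well the same dose makes the comparison fair, but leaves two quite different explanations. Suppose untreated cells would read 100. If empty vector also reads 100 and ephrin-B1 reads 200, ephrin-B1 has raised the signal above its normal level. If transfection lowers it to 50 and ephrin-B1 brings it back to 100, ephrin-B1 may instead be preventing loss or speeding recovery. Both give exactly your twofold ratio, with ephrin-B2 and ephrin-B3 matching empty vector, and both pass the isotype and heparinase controls. The second would be weak support for a thesis claim that ephrins set the resting level.

I do not know how much suppression persists at two days, but the mechanism is too direct to dismiss. For now, you could conclude that ephrin-B1 doubles surface 10E4 staining relative to empty vector in polyethylenimine-transfected cells. Add an untransfected well to each replicate, stained alongside the others. If it matches empty vector, you can reasonably report a rise above the normal level, whereas if it matches ephrin-B1, you should report preservation or recovery after transfection.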